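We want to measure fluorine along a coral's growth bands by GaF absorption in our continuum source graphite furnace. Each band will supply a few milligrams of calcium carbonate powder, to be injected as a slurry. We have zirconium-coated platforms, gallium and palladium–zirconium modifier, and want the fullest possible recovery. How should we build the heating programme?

Best answer: Chasing full recovery from a stubborn solid invites the strongest setting, but losses can grow faster than gains. Heavy ultraviolet doses can yield fewer bacterial mutants than light ones, probably because the mutants die too.

Your dose is heat. In solutions, calcium that is harmless at 1300 °C costs about 20% of the GaF signal at 1600 °C, probably by forming CaF. I suspect that your coral would also read low, although particles may release fluorine differently.

Aim for the lowest vaporization temperature that forms GaF efficiently, provisionally 1300 °C. Use excess gallium, pyrolyze near 500 °C, and scan slurry and standards from 1000 to 1600 °C. Work just above the maximum, with standard addition. Since a dissolved spike cannot prove release from particles, also check against a fully dissolved portion of the powder.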